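Dear colleague,

A step meant to do one job can also change a sensitive molecule into something else. When radiochemists attach fluorine to amino acid esters, heat and base can scramble their handedness. A milder salt helps little, whereas starting with bulkier protecting groups helps considerably, probably by shielding the vulnerable site. This brings me to your plan.

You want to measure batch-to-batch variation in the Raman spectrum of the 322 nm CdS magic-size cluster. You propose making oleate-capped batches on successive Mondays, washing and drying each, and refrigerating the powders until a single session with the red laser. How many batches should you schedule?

Replicates all pass through the same handling, so they can't expose what it creates. Washing is your counterpart to labelling: oleate-capped clusters can partly become ordinary quantum dots during purification. You could mistake uneven conversion for variable synthesis. Here the cause is unknown and labs disagree, so begin with one pilot.

As in the radiochemistry, change the starting material, making your cadmium precursor with phenylacetic acid. Compare absorption before washing and after drying, watching for longer-wavelength growth. Abandon the stockpile too, because even powders can switch from 322 to 311 nm at 15 °C. Keep drying, storage and measurement temperatures controlled, measure each batch promptly, and recheck its absorption afterwards. Choose the number once the pilot passes.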